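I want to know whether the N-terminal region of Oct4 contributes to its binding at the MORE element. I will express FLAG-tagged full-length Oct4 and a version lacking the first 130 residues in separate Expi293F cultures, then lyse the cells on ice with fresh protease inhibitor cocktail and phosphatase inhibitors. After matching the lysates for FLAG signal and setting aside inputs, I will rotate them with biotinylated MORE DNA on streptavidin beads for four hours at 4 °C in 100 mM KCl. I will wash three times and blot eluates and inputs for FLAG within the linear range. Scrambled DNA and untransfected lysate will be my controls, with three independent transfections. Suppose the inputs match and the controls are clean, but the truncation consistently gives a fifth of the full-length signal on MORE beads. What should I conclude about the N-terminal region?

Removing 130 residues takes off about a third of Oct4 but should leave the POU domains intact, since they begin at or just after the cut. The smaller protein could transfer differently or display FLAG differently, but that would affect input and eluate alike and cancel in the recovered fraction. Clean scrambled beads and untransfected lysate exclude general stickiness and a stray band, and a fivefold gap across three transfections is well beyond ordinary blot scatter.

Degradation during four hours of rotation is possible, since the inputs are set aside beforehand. How fast would it have to be? Falling to a fifth in four hours takes a half-life of about 100 minutes, which I cannot rule out for an unstable protein in crude extract, even in the cold. The usual inhibitor cocktail leaves the proteasome largely active, and the deletion could expose a vulnerable region that is shielded in full-length Oct4. The eluate would then report how much protein lasted, and dividing by the starting input would not correct it. The truncation might bind just as well as the full protein, or better.

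This result does not yet tell me that the first 130 residues help Oct4 bind. My next step is to repeat the pulldown with and without the proteasome inhibitor MG-132, treating both constructs identically from lysis onward. For each, I will divide the FLAG signal in the whole reaction at the end by that at the start. I will interpret recovery on MORE beads only under conditions where that ratio is close to one for both proteins.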